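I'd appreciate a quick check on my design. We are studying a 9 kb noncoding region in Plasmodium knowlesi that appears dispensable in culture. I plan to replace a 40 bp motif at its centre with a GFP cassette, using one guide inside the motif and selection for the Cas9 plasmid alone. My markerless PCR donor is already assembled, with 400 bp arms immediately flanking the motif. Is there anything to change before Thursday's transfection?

Transfect the donor you have. Extending arms to 800 bp pays off when they sit kilobases from the break, as they would if you removed the entire region. You are removing just 40 bp, so yours are next to it, where 400 bp performs nearly as well and roughly three quarters edited is a reasonable expectation. Once the culture has recovered, score the GFP-positive fraction. If it is near that level, genotype about six clones for both junctions and loss of the motif.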